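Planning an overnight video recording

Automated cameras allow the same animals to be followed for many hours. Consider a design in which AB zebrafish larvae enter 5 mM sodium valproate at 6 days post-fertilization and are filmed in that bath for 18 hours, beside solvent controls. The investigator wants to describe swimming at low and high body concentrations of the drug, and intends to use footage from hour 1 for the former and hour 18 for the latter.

Elapsed time is a poor substitute for internal dose. With this strain, age and bath, whole-body valproate stands at a few percent of the external concentration after one hour and declines by around two-thirds by the eighteenth. The proposed labels would be reversed.

Because laboratories obtain differing time courses, verify the order with parallel plates kept under the recording conditions. Collect three pools of six larvae after each duration, staggering starts so that ages match. Wash them identically and quantify the drug by mass spectrometry. Then label the early and late swimming data with the measured concentrations.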